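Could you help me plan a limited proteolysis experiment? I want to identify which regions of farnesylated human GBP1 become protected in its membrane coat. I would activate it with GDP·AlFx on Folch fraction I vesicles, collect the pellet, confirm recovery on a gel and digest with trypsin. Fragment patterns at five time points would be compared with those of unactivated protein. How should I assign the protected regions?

First make sure you are digesting a coat. With Folch, activated GBP1 mostly forms free polymers that also pellet, so your protection map could describe protein that isn't on a membrane. Prepare the vesicles from brain polar lipid, which GBP1 coats. This preference isn't consistent across labs, so image the material you will digest.

1. Mix 10 µM GBP1 with 100 nm vesicles at 0.5 mg/ml in magnesium-containing buffer. Prepare a matching sample without vesicles.
2. Supply 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and allow 10–15 minutes at room temperature.
3. Dilute a portion tenfold for negative-stain electron microscopy. Distinguish a membrane-following layer about 30 nm thick from free discs about 60 nm across and their stacks.

If the vesicles are bare, try fresh lipid when the control contains polymers, or check farnesylation and activation when it doesn't. If coats predominate, digest them alongside the free polymers and unactivated protein. Assign protection relative to unactivated protein, and call it coat-specific only where it exceeds that in the polymers.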